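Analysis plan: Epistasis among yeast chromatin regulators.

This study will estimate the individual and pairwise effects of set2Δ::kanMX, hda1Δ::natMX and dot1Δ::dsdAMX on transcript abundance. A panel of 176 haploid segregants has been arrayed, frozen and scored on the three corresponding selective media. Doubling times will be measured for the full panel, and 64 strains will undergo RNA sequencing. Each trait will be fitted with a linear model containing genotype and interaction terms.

Genotypes will be finalized before modeling. DOT1 plate scores will be considered provisional because D-serine selection can misassign strains much more often than antibiotics do, without disturbing controls or segregation ratios. For balanced alleles, random symmetric errors at rate e scale the DOT1 terms by about 1 − 2e. Fitness-dependent errors could also produce spurious epistasis.

All 176 phenotyping stocks will therefore undergo three-primer PCR at DOT1, with flanking, cassette and coding-region primers yielding allele-specific sizes. Every run will include parental and no-template controls. Failed reactions will be repeated, and double bands will prompt restreaking and a ploidy check.

SET2 and HDA1 will be checked in about 30 strains covering all classes, with full typing of any locus showing a confirmed error. In sequenced strains, deleted genes must show only background expression.

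Because prior evidence is limited, we will report our own discordance by direction, plate and background. Discordant strains will be retested from single colonies. Plate, molecular and final calls will be archived separately, and segregation tests and models will use final calls, with unresolved values missing.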